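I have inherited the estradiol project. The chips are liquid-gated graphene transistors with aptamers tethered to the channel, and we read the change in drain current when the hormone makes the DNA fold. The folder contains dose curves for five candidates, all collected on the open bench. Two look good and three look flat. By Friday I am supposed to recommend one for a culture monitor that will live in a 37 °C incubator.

What does a flat curve tell me? These chips report a change of shape. If the free aptamer already sits in its binding shape, estradiol could bind unseen. Warming shifts the free conformations, so a flat candidate could start responding, and a good one could fall silent or reverse. Nor should I rule out a signal because estradiol is neutral, since rearranging DNA can change capacitance.

I need three chips per candidate, plus nonspecific DNA controls, held at 21, 25, 35 and 37 °C. At each temperature I will let the blank settle, add ascending doses for 15 minutes each, and record R = I − I₀ with its sign, where I₀ is that temperature's blank current. I will add temperatures around any null or reversal, and use calorimetry there to see whether binding survives.

My recommendation will be whichever stays strong, with one sign, around 37 °C. The evidence I am leaning on is thin, just two cortisol aptamers in gel transistors, so I must establish the signs on graphene myself.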